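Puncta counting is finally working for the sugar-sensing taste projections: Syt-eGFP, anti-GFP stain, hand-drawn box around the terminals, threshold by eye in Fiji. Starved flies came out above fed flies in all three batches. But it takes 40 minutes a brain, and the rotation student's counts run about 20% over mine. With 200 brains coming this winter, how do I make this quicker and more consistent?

I'd replace the manual steps with a Fiji batch macro and run it blind. Thresholding by eye probably explains most of the 20% gap, and it could also bias your comparison of starved and fed flies.

1. Keep laser power, gain, zoom and z-step fixed, without saturation. Stain and image both groups together in every batch.
2. Code the filenames, then place a fixed-size box using anatomical landmarks. Save it so that reruns need no clicking.
3. Have the macro subtract background (rolling ball radius a few times the punctum radius) and apply a Gaussian blur of about one pixel.
4. Use one threshold rule, such as a fixed multiple of background measured before subtraction in nearby unlabeled tissue.
5. Count with 3D Objects Counter using fixed size limits, saving an overlay for a quick check. Add a 3D watershed if puncta merge.
6. Tune on about ten coded brains, freeze the settings, and rerun your three batches to check that the effect holds. You and the student should now agree within about 5%.

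While tuning, include a few fed and starved brains carrying the reporter without Gal4. Syt-eGFP, at least in the combined DenMark stock, may label the subesophageal zone on its own, adding to your counts. If the box isn't blank in these controls, set the threshold above their signal.

Expect a few minutes of hands-on time per brain. If no threshold rule works across batches, train an ilastik pixel classifier instead.

Export total labeled volume and intensity as well, because brighter Syt-eGFP in starved flies would push more puncta over threshold without there being more boutons.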